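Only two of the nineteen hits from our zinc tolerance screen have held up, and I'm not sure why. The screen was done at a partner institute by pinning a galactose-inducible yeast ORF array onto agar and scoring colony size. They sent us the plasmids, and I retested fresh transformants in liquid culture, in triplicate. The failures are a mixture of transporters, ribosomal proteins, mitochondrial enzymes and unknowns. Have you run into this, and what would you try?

Heavy attrition is common in pinned screens, but my first suspect is the switch from agar to liquid. Zinc availability depends on the medium, especially phosphate and pH, and colony size measures something different from growth rate. Spot all nineteen on the partner's exact plate recipe, in their strain and yours, with empty vector and zinc-free controls. Your two confirmed hits are the positive controls. Rescue on agar alone points to the assay, while rescue only in their strain points to background.

Next, check induction and dose. Glucose carryover represses GAL promoters, so pregrow in 2% raffinose and induce with 2% galactose for four to six hours. Try three zinc doses around the one that halves control growth, comparing lag and yield as well as rate.

The other strong possibility is screen noise, which would fit such a mixed list. Ask for the raw images and replicate scores. Colonies at edges or beside gaps grow larger, and hits should have been normalised to galactose plates without zinc. Sequence the inserts too, since array mix-ups happen.

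If the seventeen still fail, ask for the original yeast isolates. Tolerance that persists after plasmid loss indicates a host mutation. I'd then drop those and pursue your two.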